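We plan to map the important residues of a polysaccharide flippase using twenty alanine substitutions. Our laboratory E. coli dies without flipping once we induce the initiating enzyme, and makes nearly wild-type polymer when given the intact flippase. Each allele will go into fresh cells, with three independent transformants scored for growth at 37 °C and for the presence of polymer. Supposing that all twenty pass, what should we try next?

Most people would suspect suppressors, but those would hardly arise in three fresh transformants of every allele.

I would look instead at how a protein is being declared intact from survival under one engineered condition. When a little activity earns the full score, a great deal can vanish unnoticed. Old mice can produce almost youthful sound emissions from the inner ear after losing many of the cells responsible, possibly because the survivors suffice.

Your colonies may be as uninformative as those emissions, making important residues look dispensable. Flippase variants that rescue with the initiating enzyme induced often fail when it is natively expressed, perhaps because they barely cleared the survival threshold. Your nearly normal yield was obtained with an efficient flippase, so it doesn't tell you how much harder native expression would be for a weak one.

Before making more mutants, measure polymer per cell mass for these twenty. Then take a strain with native control of the initiating enzyme and an inducible spare copy of the intact flippase. Keep the spare on while placing each allele at the native flippase locus, retaining its promoter and ribosome-binding site. Plate serial dilutions with and without inducer, comparing counts and colony sizes with the intact allele. Call a residue dispensable for growth only if its mutant still grows and makes polymer after you delete the spare.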